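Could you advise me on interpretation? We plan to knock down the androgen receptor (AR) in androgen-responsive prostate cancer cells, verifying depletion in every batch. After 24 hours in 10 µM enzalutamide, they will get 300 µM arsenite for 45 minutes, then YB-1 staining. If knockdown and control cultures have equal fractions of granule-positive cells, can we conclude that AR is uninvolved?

Failed knockdown would be most people's concern, but your batch checks cover that.

I am more troubled by a negative verdict resting on one intense stimulus. Once an output tops out, much of its support can go unnoticed. Cells that lose most of the viral receptor US28, for instance, keep signalling strongly, probably because a little receptor nearly saturates the pathway. Your arsenite probably drives assembly so hard that AR's help becomes unnecessary, so equal counts would wrongly clear it.

You could conclude only that both groups can make granules. AR's effect disappears above about 100 µM. Use about 20 µM, which induces none alone but does so in enzalutamide-sensitized cells, and confirm that each single treatment stays at background. Fix at 30, 60 and 75 minutes. Expect knockdown cells to trail early and draw level around 75 minutes, and report that as delayed assembly.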